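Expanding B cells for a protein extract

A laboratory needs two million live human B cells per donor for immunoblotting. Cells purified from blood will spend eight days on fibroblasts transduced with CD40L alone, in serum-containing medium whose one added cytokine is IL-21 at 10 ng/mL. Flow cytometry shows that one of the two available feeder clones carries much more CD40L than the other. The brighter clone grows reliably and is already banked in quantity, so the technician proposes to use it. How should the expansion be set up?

The technician's choice is sound. Strong CD40L expression becomes a liability when IL-4 accompanies IL-21, because IL-4 can depress survival and yield, and does so more on strongly expressing feeders. In this culture, neither the supplements nor the fibroblasts supply IL-4. Expression level should therefore have little bearing on viability, and an ordinary expansion can proceed.

1. Plate the bright clone in 96-well plates at the density that normally supports good growth in the laboratory, and let it attach. If no density has been established, a few thousand feeders per well is a reasonable start. Count them, since feeder number and expression per cell are separate variables.
2. Add about 1,000 live B cells to each of several pilot wells per donor.
3. Supply IL-21 at 10 ng/mL and replenish it at medium changes. Raising the dose or adding BAFF is unlikely to gain much over eight days.
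4. On day eight, record viability and the absolute number of live B cells. Use a dead-cell dye, counting beads and a marker such as CD19, so that fibroblasts stay out of the count.
5. Calculate fold expansion as live B cells recovered divided by live B cells seeded. A very good culture may reach roughly a hundredfold, but donor variation is not well characterised, so plan from the pilot counts.
6. Divide the required cell number by the yield per well. If a donor were to give 50,000 cells per well, two million would require 40 wells, plus a margin for handling losses.
7. Seed that many wells under the pilot conditions. At harvest, separate the B cells from the fibroblasts before lysis, so that feeder proteins do not contaminate the extract.

Nothing in this plan calls for growing up the dimmer clone. The existing bank will serve.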